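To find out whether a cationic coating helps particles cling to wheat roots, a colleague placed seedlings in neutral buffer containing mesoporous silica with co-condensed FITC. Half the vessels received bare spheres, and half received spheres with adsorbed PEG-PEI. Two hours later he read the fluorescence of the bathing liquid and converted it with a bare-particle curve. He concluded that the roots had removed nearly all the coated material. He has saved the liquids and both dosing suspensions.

The conclusion does not yet follow, because the coated suspension could look nearly empty without ever touching a root. Adsorbed PEG-PEI can make this kind of silica about 5 to 20 times dimmer in neutral buffer. A bare-particle curve counts all that missing light as missing particles. Positive surface charge might suggest a higher local pH and brighter fluorescein, but it does not reveal what the embedded dye experiences. Proton trapping by PEI is one proposed cause of the dimming. The range rests on little evidence, so he needs to check his own material and repeat the quantification.

1. He should read bare and coated particles at equal silica concentration with one gain setting. The bare control should undergo the same incubation and washes used for coating, with supernatants kept to check for lost dye.
2. He should calculate relative brightness as R = (coated − blank)/(bare − blank).
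3. Most importantly, he should prepare a standard series from each dosing suspension, using buffer that has bathed untreated roots.
4. He should bring samples, standards and blanks to 1 M NaOH and rock them overnight. This dissolves the silica and releases the dye into a common alkaline environment.
5. He should read at about 490 nm excitation and 520 nm emission. Concentration is (signal − blank)/slope, using the slope for that formulation.
6. He should also digest the pair from the first step and recalculate R. Movement towards 1 implicates the dye's environment, while a persistent gap suggests dye loss.

He can then compare depletion from the baths, remembering that digestion counts leaked dye as well as dye in particles. Root images cannot supply an uptake ratio, even after division by R, because pH within tissue changes brightness again. A claim about uptake needs a pH-insensitive label or a label-free measurement.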